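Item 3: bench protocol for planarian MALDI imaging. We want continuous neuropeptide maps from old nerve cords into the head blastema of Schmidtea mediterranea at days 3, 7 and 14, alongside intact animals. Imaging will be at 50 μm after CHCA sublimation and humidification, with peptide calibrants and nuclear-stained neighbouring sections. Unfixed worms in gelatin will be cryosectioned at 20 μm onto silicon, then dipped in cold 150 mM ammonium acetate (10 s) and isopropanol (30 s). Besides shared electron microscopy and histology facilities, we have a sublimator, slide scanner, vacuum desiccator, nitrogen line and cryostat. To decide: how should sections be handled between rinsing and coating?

The map has to cross from mature tissue into blastema, and those two may not dry alike. An early blastema is a soft mass of cells with little established muscle or matrix, while the old tissue has much more support. As liquid evaporates from an unfixed section held on rigid silicon, capillary forces and uneven shrinkage could tear the weaker region or its junction with the stump. At 50 μm, fine cracks would be averaged into pixels and could look like reduced peptide signal. If the tissue toughens between days 3 and 14, that artefact could even resemble reinnervation.

Intact animals would not reveal this, since they have no blastema. Neighbouring stained sections show the anatomy but not damage to the section actually imaged, and calibrants only secure the mass scale. Salt and peptide spreading worry me less, because ammonium acetate is volatile, the dips are brief and sublimation adds matrix dry.

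The nitrogen line and desiccator are the convenient options, and isopropanol's low surface tension helps, but both still draw a liquid surface through the tissue. Critical point drying avoids that, and your electron microscopy facility probably has the instrument. Isopropanol mixes with liquid carbon dioxide, so the sections could go in straight from the rinse, without fixation. Peptides are poorly soluble in carbon dioxide, although extra time in alcohol risks some loss, so the transfer should be quick.

For the protocol, I would keep sections wet with anhydrous isopropanol, critical point dry them, and hold them in the desiccator until coating. Before committing the time course, compare a few adjacent day 3 sections dried this way and under nitrogen, scanning them after drying and humidification, then imaging the peptides. Keep critical point drying if it preserves the junction better with usable nerve cord signal. If nitrogen leaves the junction equally intact, use that simpler route throughout. If neither gives both continuity and signal, hold the time course and rework the rinse.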